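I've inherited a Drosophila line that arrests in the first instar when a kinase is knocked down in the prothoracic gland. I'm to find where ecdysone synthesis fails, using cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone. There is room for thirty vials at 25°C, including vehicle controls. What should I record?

Any endpoint partway through a process risks crediting starts that never finish. Gadolinium gives Hydra more engulfing cups without detectably more dye-filled vesicles, although why is unresolved.

My version of counting cups would be counting first molts. Early precursors can get most larvae that far even with the whole pathway weakened, probably through residual enzyme activity. I'd end up blaming cholesterol supply without justification.

An advantage over vehicle at L2 therefore won't place the defect. I'll record L1, L2 and L3 percentages on day 5, judge each precursor against ecdysone at L3, and keep the cholesterol vials going. Complete development there points to uptake or trafficking. A sharp improvement between neighbouring compounds locates the last bottleneck. A gradual one suggests broad weakness, which I'd check against enzyme transcripts in dissected ring glands.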